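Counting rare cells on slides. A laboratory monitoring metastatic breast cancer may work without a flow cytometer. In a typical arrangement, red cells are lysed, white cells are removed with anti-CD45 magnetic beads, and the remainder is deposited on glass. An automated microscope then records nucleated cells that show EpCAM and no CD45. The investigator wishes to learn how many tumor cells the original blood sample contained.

Some circulating tumor cells bear CD45, possibly from leukocyte vesicles, so both the beads and the scoring rule can lose them. Omit the beads and spread the cells over more slides. Mark leukocytes with CD3, CD14, CD16, CD19, CD20 and CD56 in one color. Count lineage-negative, EpCAM-positive cells, using a separate CD45 color only to classify them. Record lineage-positive, EpCAM-positive cells too, because genuine tumor cells sometimes bear CD3, CD14 or CD16. Review their images, and ideally their copy-number profiles, before accepting or rejecting them. Establish each category's background with healthy blood.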